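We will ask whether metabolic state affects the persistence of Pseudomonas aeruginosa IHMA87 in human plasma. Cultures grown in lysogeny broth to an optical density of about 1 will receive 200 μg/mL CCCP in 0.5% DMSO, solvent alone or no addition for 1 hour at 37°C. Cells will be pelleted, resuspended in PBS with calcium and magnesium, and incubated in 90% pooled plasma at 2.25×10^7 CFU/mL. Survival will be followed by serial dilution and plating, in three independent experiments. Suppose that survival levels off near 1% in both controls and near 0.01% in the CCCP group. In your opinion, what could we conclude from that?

Let's start with what we are borrowing. CCCP collapses the proton motive force, and in organisms such as E. coli it is used to induce a dormant, antibiotic-tolerant state. That approach relies on cells surviving the treatment and growing again afterwards. We are applying roughly 1 mM to an organism that depends heavily on respiration, so could we simply be killing it?

To explain the whole gap, CCCP alone would have to kill about 99% of the cells without our noticing. But P. aeruginosa has a restrictive outer membrane and strong efflux, which make it comparatively tolerant of CCCP, and an hour of uncoupling is much more likely to arrest it than to kill on that scale. If we express each curve relative to its own plated count at time zero, any earlier loss also drops out. Delayed death remains possible, but we would hardly expect a hundredfold loss after removing a reversible inhibitor. Plating treated cells held in buffer would check this cheaply.

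We also rely on the treatment acting on the bacteria and leaving the killing agent alone. Pelleting removes most of the CCCP, dilution reduces the remainder, and plasma albumin should bind much of what is left. Carryover is therefore an unlikely reason for stronger killing. The cells may begin recovering their energy, though, so we are testing their state on entering plasma.

We could reasonably conclude that de-energising the cells beforehand reduces the persisting fraction about a hundredfold, with no contribution from DMSO. This supports a role for an energised, metabolically active state in surviving plasma, and argues against the survivors being merely dormant cells, which CCCP should have preserved or enriched. We would not yet know whether the requirement is ATP, the proton gradient itself or a dependent process such as envelope maintenance.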